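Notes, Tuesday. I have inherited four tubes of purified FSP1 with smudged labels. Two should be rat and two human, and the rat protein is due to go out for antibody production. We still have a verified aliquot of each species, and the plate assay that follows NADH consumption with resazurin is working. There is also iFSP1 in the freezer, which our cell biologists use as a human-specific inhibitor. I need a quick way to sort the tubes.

I should titrate iFSP1 against both verified aliquots in our assay, then test the tubes near √(human IC50 × rat IC50). Its specificity in cells doesn't guarantee that purified rodent protein resists it. The IC50 is roughly 13 μM for mouse enzyme and 0.33 μM for human, so 30 μM substantially inhibits both, while 2 μM separates them. Those figures rest on limited evidence, and rat may differ. I'll cover 0.01–100 μM, solubility permitting, at fixed substrate concentrations and take my limits from repeated curves. If the ranges overlap, I'll request intact masses.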